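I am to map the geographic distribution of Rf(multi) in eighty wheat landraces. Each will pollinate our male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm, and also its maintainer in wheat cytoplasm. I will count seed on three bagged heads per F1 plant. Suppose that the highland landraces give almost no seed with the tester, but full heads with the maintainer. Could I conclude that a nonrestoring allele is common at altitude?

Each point on my map would be a claim about one locus, drawn from one kind of hybrid. But a parent hands over a whole set of chromosomes, and when a trait fails to appear, I can't tell a defective gene from a sound one that isn't showing in that combination.

The maintainer crosses would tell me that the sterility involves the cytoplasm. They wouldn't place the fault on 1BS, the arm that carries the restorer. I could therefore overcount nonrestorers, and end up explaining the distribution of an allele that isn't there.

In this system, a nearly sterile F1 doesn't show that Rf(multi) is weak or absent. The same single copy can give the usual 2 or so seeds per spikelet one backcross later. Nobody knows why, and the evidence is limited, but recovery is the likeliest outcome.

So I'll mark those landraces as unresolved and pollinate their F1s with the 1RS.1BL maintainer. Markers will pick out the 1B + 1RS.1BL progeny, about half of them. I'll bag their heads and count seeds per spikelet beside a known single-dose restorer, the sterile tester and wheat-cytoplasm controls. Families that match the single-dose control go on the map as restorers. A landrace goes on as a nonrestorer only if sterility holds through further backcrosses and with a second tester.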